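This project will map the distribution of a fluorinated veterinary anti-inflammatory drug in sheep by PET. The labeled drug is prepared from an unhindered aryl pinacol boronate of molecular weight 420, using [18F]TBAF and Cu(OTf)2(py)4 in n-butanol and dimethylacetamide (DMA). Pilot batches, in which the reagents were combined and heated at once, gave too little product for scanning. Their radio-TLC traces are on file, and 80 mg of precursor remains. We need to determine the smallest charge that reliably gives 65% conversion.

We will settle addition order before loading. Stirring copper with fluoride ahead of the boronate can roughly double conversion at low loading, so a titration under pilot conditions could overstate our precursor needs. The evidence is thin, the proposed copper–fluoride intermediate is unproven, and the stirring time has not been optimized.

1. We will dissolve 7 µmol of boronate (µmol × molecular weight / 1000 = 2.94 mg) in 300 µL DMA and, separately, equimolar copper complex (about 4.9 mg) in 100 µL DMA.
2. Fluoride will be dried with 0.75 µmol tetrabutylammonium bicarbonate and redissolved in 200 µL n-butanol.
3. In the key step, the fluoride will receive only the copper solution and will stir for 5 minutes at room temperature.
4. We will add the boronate, stir at 110 °C for 10 minutes, cool, and quench with 1 mL water.
5. The primary comparison will be between replicate runs with and without the room-temperature stir. We will report the mean and standard deviation of conversion, defined as the product's share of total radio-TLC counts.
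6. If the benefit holds, we will retain the stir while lowering boronate and copper together, selecting the lowest charge that consistently exceeds 65%.
7. We will vary the heating time t, in minutes, and select the value maximizing conversion × 2^(−t/109.7), which accounts for decay. Decay-corrected isolated yield will be reported separately.
8. HPLC co-injection will confirm identity. An authentic standard will verify separation from the protodeboronated arene, which can elute nearby and bind the same target.

The n-butanol:DMA ratio will stay near 1:2 by volume because conversion falls when alcohol is scarce. We will avoid excess copper, which offers little gain and burdens purification. Any change of fluoride source or precursor class will require a fresh comparison, and we will not expect the stir to rescue hindered, ortho-substituted analogues.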